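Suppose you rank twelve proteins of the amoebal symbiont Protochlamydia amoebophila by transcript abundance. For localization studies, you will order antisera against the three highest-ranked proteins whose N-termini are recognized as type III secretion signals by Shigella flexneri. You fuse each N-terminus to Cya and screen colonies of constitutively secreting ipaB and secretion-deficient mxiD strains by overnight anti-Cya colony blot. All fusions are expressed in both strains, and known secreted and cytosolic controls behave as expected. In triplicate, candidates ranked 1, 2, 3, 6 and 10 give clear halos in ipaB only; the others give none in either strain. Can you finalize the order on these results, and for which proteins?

Your rule asks for the three highest-ranked proteins whose N-termini Shigella recognizes, so what matters is whether any plausible error could change that set.

A heterologous screen can miss real substrates, for example when a signal works poorly in Shigella or needs a chaperone from the symbiont. A colony blot can also miss weak secretion. But your negatives are ranked 4, 5, 7, 8, 9, 11 and 12, and even if every one were secreted, none could displace candidates 1, 2 or 3. Retesting them with a more sensitive assay would leave your order unchanged.

A false positive among the top three would matter. Overnight colonies can release protein by lysis, but general leakage should also produce halos in mxiD, where you know the fusions are expressed. Leakage peculiar to ipaB should show up with your cytosolic control, which behaved properly. Export by another pathway should likewise persist in mxiD. You would have to propose that a particular fusion lyses only the ipaB strain, reproducibly enough to give clear halos in triplicate, and nothing you describe points to that. Type III secretion is much the simpler explanation.

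It remains possible that an N-terminus recognized by Shigella belongs to a protein that Protochlamydia does not secrete in amoebae, or that an abundant transcript yields little protein. However, you chose recognition by Shigella and transcript rank as your selection criteria, and where the native proteins go is the question the antisera are meant to answer.

The risk that these results have selected the wrong three under your rule is small. You can finalize the order for the proteins ranked 1, 2 and 3.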